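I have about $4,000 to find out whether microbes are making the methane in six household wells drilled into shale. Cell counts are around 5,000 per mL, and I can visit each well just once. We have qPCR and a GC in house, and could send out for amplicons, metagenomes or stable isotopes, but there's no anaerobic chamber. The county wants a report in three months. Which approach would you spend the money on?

I'd spend it on stable isotopes, backed by your GC. They address where the methane came from, whereas DNA at best shows who lives in the well. Get quotes and turnaround times now, but budget roughly as follows:

- Put $2,400 toward methane carbon and hydrogen isotopes for six wells and a duplicate.
- Allow $800 for dissolved inorganic carbon isotopes, water isotopes and sulfate, which help identify local methanogenesis.
- Keep $800 for bottles, shipping, filters and GC standards for methane, ethane and propane.

Methane δ13C below about −60‰, with a methane to ethane plus propane ratio above 1,000, indicates microbial gas. Values above about −50‰ with a ratio below 100 suggest thermogenic gas. Mixing and oxidation can blur these ranges, and ethane isotopes on a spare bottle are then the best follow-up.

Sample before any treatment or pressure tank, after temperature and conductivity stabilise. Use the isotope lab's bottles and preservative, avoid degassing, and collect spares. Also filter 5 to 10 L per well through 0.2 µm, include a field blank, and freeze the filters on dry ice for mcrA qPCR. Methanogen DNA can enter during processing, so trust a weak signal only if it clearly exceeds field and extraction blanks in the same assay. None of this needs an anaerobic chamber.

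Tell the county that microbial gas can be old or have migrated, so it doesn't prove production in the wells. Flag concentrations above 10 mg/L promptly, and above 28 mg/L as needing immediate mitigation.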